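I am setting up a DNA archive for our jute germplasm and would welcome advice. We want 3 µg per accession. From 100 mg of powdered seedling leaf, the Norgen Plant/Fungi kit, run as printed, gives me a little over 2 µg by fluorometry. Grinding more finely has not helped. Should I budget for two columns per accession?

One column may suffice if you skip the 65°C step. Jute leaves are rich in mucilage, which hot CTAB buffer may dissolve at the expense of DNA binding. Responsive crops give around 50% more DNA or better without heating, often with fewer impurities, but this is unconfirmed for jute.

Before ordering, weigh matched portions from ten or so surplus powders. Give one set ten minutes of lysis near 25°C and the other the usual heated treatment, changing nothing else. Adopt room temperature if fluorometric yields rise and A260/A230 holds or improves.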